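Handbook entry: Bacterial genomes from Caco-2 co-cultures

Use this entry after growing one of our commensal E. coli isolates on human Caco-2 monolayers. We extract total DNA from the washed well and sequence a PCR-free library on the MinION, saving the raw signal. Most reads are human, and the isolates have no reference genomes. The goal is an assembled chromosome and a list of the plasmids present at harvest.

Lysing a whole well releases human and bacterial DNA together, each with its methylation intact. Alignment removes most human reads but leaves repeats and probably poor reads. Assembling that whole remainder can produce false plasmids and tangled contigs. We therefore also require Dam 6-methyladenine (6mA), which E. coli has and human cells lack.

1. Basecall with a 6mA model matching the flow cell. Keep the BAM file, because FASTQ conversion usually discards the MM and ML modification tags.
2. Align to the most complete human genome available, including mitochondria. Save the aligned reads separately, since they reveal the background of false calls.
3. Find Dam sites within each read, expecting about one per 256 bases. Dam calls need no bacterial reference. Avoid Dcm, whose calls are more vulnerable to basecalling errors.
4. Count sites with probabilities above 0.8 (M) and below 0.2 (U), then calculate M/(M + U). This keeps uncertain calls out of the score.
5. Plot human and non-human scores, and cut in the valley below the methylated peak, where almost no human reads pass. Begin with at least three called sites and a score of at least 0.5. This step matters most, because it removes human reads that alignment missed.
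6. Divide selected bases by expected genome size to get depth, subsample if needed, and assemble. Subsampling earlier wastes scarce bacterial reads.
7. Confirm a simple graph and the presence of dam. Each plasmid should be Dam-methylated and match no human repeat, since circularity alone proves little.
8. Also assemble all non-human reads and a random subset matching the selection in size. The evidence is limited and the cutoffs are provisional, and newer chemistry or better references may reduce the benefit.
9. Search rejected reads and run PCR before reporting plasmid loss, because short or site-poor plasmids can fail selection.

This procedure cannot handle amplified DNA or Dam-negative strains, or separate two Dam-positive species.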